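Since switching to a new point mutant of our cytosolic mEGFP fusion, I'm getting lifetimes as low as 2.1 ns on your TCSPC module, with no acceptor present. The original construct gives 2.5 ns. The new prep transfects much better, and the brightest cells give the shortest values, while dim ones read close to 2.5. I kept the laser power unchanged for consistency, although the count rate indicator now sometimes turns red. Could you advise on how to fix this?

This is almost certainly photon pile-up. At high count rates, the electronics record early photons and miss later ones, so your brightest cells appear to have shorter lifetimes. The dim cells suggest that the mutant's true lifetime is still about 2.5 ns.

1. Confirm it on one bright cell by reducing the excitation five- to tenfold. The lifetime should return toward 2.5 ns.
2. Keep the count rate in the brightest pixels near 1% of the laser repetition rate, or 800,000 counts per second at 80 MHz, and below the warning threshold. Frame averages can hide much higher local rates.
3. Adjust power as needed and accumulate more frames to recover your photon total. Lifetime is independent of power under normal conditions, so count rate is the thing to keep consistent.
4. Use a half to a quarter as much plasmid, topped up with empty vector, if you want one power setting for both constructs.

If bright cells still read short at low count rates, look for aggregates and compare both constructs at matched expression.

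Reacquire any measurements that triggered the red indicator, especially donor-only references. A drop from 2.5 to 2.1 ns would masquerade as 16% FRET.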